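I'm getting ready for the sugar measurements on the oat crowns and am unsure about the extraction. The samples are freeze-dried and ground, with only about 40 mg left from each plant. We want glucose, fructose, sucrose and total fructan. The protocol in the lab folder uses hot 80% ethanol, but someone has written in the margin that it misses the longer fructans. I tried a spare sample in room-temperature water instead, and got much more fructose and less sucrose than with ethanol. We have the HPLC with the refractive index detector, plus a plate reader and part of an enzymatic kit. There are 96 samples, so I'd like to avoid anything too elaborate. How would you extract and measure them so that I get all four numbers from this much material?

I'd use near-boiling water and run each extract on the HPLC before and after mild acid hydrolysis. The margin note is right, and your cold extract most likely let invertase and fructan hydrolases work, since both survive freeze-drying.

1. Weigh 20 mg into a screw-cap tube, keeping the rest in reserve. Add 1 mL of near-boiling water and immediately heat at 95 °C for 15 minutes.
2. Spin, re-extract the same way, pool, make up to 2 mL and filter. Freeze anything you can't run that day.
3. Measure glucose, fructose and sucrose, checking that sucrose separates from the short fructans.
4. Heat 0.5 mL with HCl at a final 50 mM for an hour at 80 °C. Neutralize, desalt if your column needs it, and rerun.
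5. After correcting for dilution, subtract the original glucose, fructose and 1.05 times the sucrose mass from the total glucose plus fructose. Multiply by 0.9 for fructan. Raffinose will inflate this slightly.

Try spare material first, with separate sucrose and inulin spikes. If sucrose still disappears, heat the powder in 80% ethanol first, extract twice with water, pool everything and evaporate the ethanol.

If 192 injections is too many, read the hydrolysates on the plate reader, provided your kit still has hexokinase, glucose-6-phosphate dehydrogenase, phosphoglucose isomerase and their cofactors.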